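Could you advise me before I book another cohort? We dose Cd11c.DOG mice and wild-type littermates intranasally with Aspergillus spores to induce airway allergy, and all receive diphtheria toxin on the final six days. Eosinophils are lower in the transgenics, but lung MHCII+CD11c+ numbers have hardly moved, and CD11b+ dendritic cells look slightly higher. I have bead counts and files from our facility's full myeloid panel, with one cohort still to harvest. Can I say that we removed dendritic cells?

A parent gate changes by the sum of the changes in its non-overlapping subsets, and here those changes can have opposite signs. CD64+ inflammatory dendritic cells (DCs) may increase enough to replace every conventional DC lost, leaving both your totals undiminished.

1. Check that the panel contains CD64, CD26, XCR1, CD11b and Mgl2. Add anything missing before the next harvest.
2. Identify macrophages by combined markers so that CD64+ DCs stay in the analysis.
3. Gate XCR1+ cDC1s. Among CD11b+ DCs, separate CD26-high cDC2s from CD26-low CD64+ cells before selecting Mgl2+ cDC2s. Draw boundaries on allergic controls, as inflammatory DCs can be weakly Mgl2+.
4. Compute 1 − (transgenic mean / littermate mean) from each subset's absolute counts. Base your verdict on these values.
5. Add up gains and losses, including unassigned cells, to see whether they cancel.
6. Verify that cDC1s, plasmacytoid DCs and alveolar macrophages fell. Their persistence would suggest failure.

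Evidence for this offset covers just one strain, model and time point. If your files show it, report altered DC composition with fewer alveolar macrophages.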